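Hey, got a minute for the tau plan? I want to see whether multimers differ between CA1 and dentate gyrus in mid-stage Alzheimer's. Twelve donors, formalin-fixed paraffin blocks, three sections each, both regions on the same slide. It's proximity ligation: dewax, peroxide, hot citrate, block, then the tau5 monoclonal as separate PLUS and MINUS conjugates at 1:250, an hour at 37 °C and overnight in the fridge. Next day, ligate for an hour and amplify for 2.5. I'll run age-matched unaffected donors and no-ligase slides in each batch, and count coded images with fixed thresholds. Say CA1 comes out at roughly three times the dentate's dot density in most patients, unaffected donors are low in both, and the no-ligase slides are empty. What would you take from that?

The first thing I'd ask is whether ordinary monomeric tau could make those dots. Tau5 recognises one epitope per molecule, so a single monomer can't hold both PLUS and MINUS probes, and each dot needs at least two tau molecules. Separate monomers could happen to be fixed within the probes' reach of a few tens of nanometres, but your unaffected donors test that. Their hippocampi are full of normal tau, including tau sitting along microtubules, and they come out low in both regions. If chance neighbours were a major source, those sections would be covered in dots too.

The empty no-ligase slides show that the signal depends on ligation, and having both regions on one slide, counted blind, takes care of staining and scoring differences. The direction also fits, since CA1 develops tau pathology well before the dentate. Treating each donor as one paired observation, I'd conclude that CA1 carries more disease-associated tau multimers than dentate gyrus in mid-stage Alzheimer's, with about three times the density of detectable signal.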